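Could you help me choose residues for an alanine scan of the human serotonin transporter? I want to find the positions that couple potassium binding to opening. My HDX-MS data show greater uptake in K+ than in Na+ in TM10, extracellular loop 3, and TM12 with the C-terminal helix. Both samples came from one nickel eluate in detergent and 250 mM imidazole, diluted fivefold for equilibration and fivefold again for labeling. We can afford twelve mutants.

Hold the order until you know which regions respond to potassium alone. Your samples contained 50 mM imidazole, then 10 mM. In this transporter, imidazole can increase exchange in all your candidate regions in K+ while barely affecting Na+, so equal carryover does not subtract out.

First, exchange the protein into each ion buffer by size exclusion, preserving detergent and lipids, and check ligand binding.

Next, label four sets of replicates: each ion alone, and each with imidazole restored to your original concentrations at matched pH.

Then calculate K+ uptake minus Na+ uptake for each peptide and time. Subtracting the clean difference from the add-back difference gives the bias in your current map.

Finally, rank regions by the clean difference, favoring those that exceed replicate error at consecutive times, and spend your mutants there.

TM10 deserves particular caution, but discard nothing by location. Real potassium responses can overlap the artifact, notably in loop 3 and intracellular TM12. The evidence is too limited to predict the size of your bias.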